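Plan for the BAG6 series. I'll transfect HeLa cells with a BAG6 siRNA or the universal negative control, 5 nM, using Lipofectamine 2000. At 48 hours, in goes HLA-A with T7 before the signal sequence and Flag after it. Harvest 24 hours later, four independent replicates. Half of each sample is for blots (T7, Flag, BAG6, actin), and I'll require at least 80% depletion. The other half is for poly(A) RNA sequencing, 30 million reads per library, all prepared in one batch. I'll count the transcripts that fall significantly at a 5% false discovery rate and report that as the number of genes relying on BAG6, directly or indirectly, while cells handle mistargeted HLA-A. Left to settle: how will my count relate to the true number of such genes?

Let's put the ways a transcript can fall side by side. BAG6 mainly handles proteins, so losing it changes mRNA indirectly, perhaps for tens to a few hundred genes as a rough guess. But our siRNA also acts like a microRNA, repressing transcripts whose 3′ UTRs match its seed of six or seven bases. The universal control has a different seed, so it won't cancel that.

Is 5 nM low enough to escape this? In a 2 mL well we have about 6 × 10¹² duplexes, roughly ten million per cell. Only a few thousand loaded into Argonaute would rival a reasonably abundant microRNA. A low dose helps, but 80% depletion at 72 hours tells us that plenty was loaded. A given seven-base match occurs in roughly several hundred to a thousand expressed UTRs, and typically tens to hundreds of those transcripts fall, often by 20–50%.

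Will we see them? Thirty million reads over roughly 12,000 expressed genes gives a typical gene hundreds of reads or more, so four replicates can detect falls of roughly 20–30%. These effects recur in every replicate, and the 5% false discovery rate offers no protection because they are real differences. The chance that one hits HLA-A handling and misleads our blot is fairly small, but our count collects every one of them.

In the other direction, residual BAG6 and weak responses will hide some true genes. That could offset the total, but only by coincidence, and it wouldn't clean the list.

So we should expect the count to overstate BAG6 dependence, possibly severalfold, with off-target genes a large share or even the majority. We should add at least two siRNAs with different seeds and count the shared decreases, ideally those reversed by siRNA-resistant BAG6, and check for seed enrichment. Until then, we can report only transcripts lowered by this siRNA.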